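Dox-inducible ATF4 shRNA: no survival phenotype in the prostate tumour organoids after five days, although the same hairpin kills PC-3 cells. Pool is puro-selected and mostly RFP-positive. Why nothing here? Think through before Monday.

My best bet is that the organoids aren't stressed enough to need ATF4. PC-3 cells divide fast and have high amino acid demand, whereas my organoids grow slowly in rich medium. But I can't interpret anything until I've confirmed knockdown, since puro resistance and RFP only show that the construct is present and expressed.

1. The medium may hide the dependence. N-acetylcysteine, B27 antioxidants and non-essential amino acids cover much of what ATF4 provides. I'll drop N-acetylcysteine, use antioxidant-free B27, and separately try reduced glutamine or a sublethal thapsigargin dose, watching for protection as well as killing. Y-27632 can mask killing when GCN2, upstream of ATF4, is inhibited in colon spheres, but that may not hold here. I'll test with and without it, checking growth without dox, since prostate organoids may need it to proliferate.

2. Knockdown may be too weak. Expression could be lower than in PC-3, and basal ATF4 is hard to detect. I'll give dox for 72 hours, then blot with and without four hours of 300 nM thapsigargin, alongside PC-3. ATF4 turns over quickly, so I'll lyse without a long matrix recovery. If knockdown is under about 80%, I'll titrate dox from 0.25 to 2 µg/mL or sort the brightest cells.

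3. Five days may be too short. That could be only one or two doublings, with the first two days spent achieving knockdown. I'll pre-induce, replate as single cells and score organoid number and size at day 14, refreshing dox every 48 hours.

4. Escapers may mask a modest effect. If RFP-bright cells dwindle over two passages relative to the control hairpin, there is a fitness cost that my bulk readout missed.

On Monday I'll start the induction for the blot, plus qPCR for ATF4, ASNS and PSAT1. On Thursday I'll harvest and replate spare cells into full and stripped medium, with and without dox, including a non-targeting hairpin to control for dox toxicity. I'll keep Y-27632 in until organoids have formed, then wash it out of half the wells.

Poor knockdown despite optimising means a new hairpin or CRISPRi. Killing only under stress means conditional dependence. Good knockdown with no effect anywhere means this model probably doesn't need ATF4, and I should confirm that the PC-3 killing is on-target with an shRNA-resistant rescue.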